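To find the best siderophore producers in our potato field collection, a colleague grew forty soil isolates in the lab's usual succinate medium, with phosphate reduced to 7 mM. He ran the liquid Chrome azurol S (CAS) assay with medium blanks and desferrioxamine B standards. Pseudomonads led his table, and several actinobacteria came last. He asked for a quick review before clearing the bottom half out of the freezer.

He should keep those stocks. Succinate suits many pseudomonads, but it can leave an otherwise excellent producer near zero, so his table may largely reflect substrate preference. The evidence is too thin to predict that preference from taxonomy, and glucose gives false negatives of its own.

I recommend growing all forty in parallel on succinate and on 20 mM glucose, without added iron, and including a 5 mM benzoate series if resources permit. He should assay on days 3, 5, and 9 and order the strains by the highest titer each reaches anywhere.

My second concern is the phosphate, whose reduction can sacrifice half the product or more. He should check several strains at about 70 mM alongside 7 mM, logging biomass and final pH. If the higher level wins, a fivefold water dilution of supernatants and blanks, with standards in equally diluted medium, should control the interference. Faint producers may still need low phosphate.

Before disposal, poor growers and liquid negatives with halos on CAS agar deserve one more medium.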